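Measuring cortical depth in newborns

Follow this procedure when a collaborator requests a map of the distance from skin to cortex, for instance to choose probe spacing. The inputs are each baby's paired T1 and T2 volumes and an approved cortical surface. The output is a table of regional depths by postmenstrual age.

1. Omit T2 when finding the skin, because it can roughly double FSL Betsurf's errors, which carry into the depths.
2. Threshold T1 to maximise w0 × w1 × (m0 − m1)², where w is each group's voxel fraction and m its mean brightness. This usually gives smaller extreme errors than even T1-only Betsurf.
3. Fill in three planes to remove holes, then extract the border.
4. Check the largest deviations from manual outlines before calculating depths, because means hide local failures and this guidance has had limited testing.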